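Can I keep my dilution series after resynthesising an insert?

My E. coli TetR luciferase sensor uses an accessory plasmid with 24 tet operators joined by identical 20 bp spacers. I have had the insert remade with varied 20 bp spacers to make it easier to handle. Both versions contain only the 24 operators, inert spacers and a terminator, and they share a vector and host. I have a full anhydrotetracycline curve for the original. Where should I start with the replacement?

Keep your existing dilution series. You would need lower doses if you had taken the operators out of intact promoters, since that makes the same number of sites better at sequestering TetR and also increases leak. Your original operators were already bare, and their number, spacing and vector are unchanged. It is therefore reasonable to treat the two inserts as equivalent and expect about the same midpoint, background and fold induction. Run them side by side once, as you would for any rebuilt plasmid, and carry on.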